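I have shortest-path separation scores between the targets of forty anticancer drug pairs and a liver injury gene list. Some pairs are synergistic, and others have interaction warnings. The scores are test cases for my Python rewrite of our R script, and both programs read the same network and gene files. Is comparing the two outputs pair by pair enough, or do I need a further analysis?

These scores arise from counting edges to nearest neighbors on a fixed graph, so identical inputs and definitions must give identical answers.

They become misleading when someone compares different pairs and treats the closer ones as more toxic. Synergistic pairs lacking warnings tend to be closer to toxicity and disease genes alike. You are comparing each pair with itself to verify code, so its target count, centrality and clinical behavior are the same on both sides. Your direct comparison is appropriate.

Have both programs output d_AB, d_AA, d_BB and s = d_AB − (d_AA + d_BB)/2. Join the tables by pair and require agreement within floating-point tolerance. Inspect absolute differences, because a correlation would conceal a constant offset.

If anything disagrees, check that shared genes have zero distance between sets, that a gene cannot be its own neighbor within a set, and that duplicate targets and disconnected nodes are handled alike. Add a tiny graph you can solve by hand. Once those checks pass, you are done.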